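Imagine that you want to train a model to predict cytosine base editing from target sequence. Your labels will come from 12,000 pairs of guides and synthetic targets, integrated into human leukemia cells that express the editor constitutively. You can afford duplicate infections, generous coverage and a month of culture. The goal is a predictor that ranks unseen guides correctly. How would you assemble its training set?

First, restrict your labels to reads pooled from the stable period, around days 10–17 after infection. You might expect the oldest culture to give the most complete answer, since edits are inherited. But in these cells, average editing goes down from about three weeks, and the replicates diverge. The fraction you measure reflects which cells have multiplied, and generous coverage does not stop selection. Train on the final harvest, and you ask your model to learn lower, less reproducible values.

So freeze cells every three or four days. Compare mean editing, agreement between infections at target positions 4–8, and agreement between days, and set aside the late samples where editing or agreement slips. Filter out any guide that has fewer than 100 reads in any sample. Now sum its counts over the stable days, one infection at a time. Compare those two pools, which should correlate at roughly 0.9, and then merge them.

Give the model one label per guide: edited reads divided by total reads from the pooled day 10, 14 and 17 harvests.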